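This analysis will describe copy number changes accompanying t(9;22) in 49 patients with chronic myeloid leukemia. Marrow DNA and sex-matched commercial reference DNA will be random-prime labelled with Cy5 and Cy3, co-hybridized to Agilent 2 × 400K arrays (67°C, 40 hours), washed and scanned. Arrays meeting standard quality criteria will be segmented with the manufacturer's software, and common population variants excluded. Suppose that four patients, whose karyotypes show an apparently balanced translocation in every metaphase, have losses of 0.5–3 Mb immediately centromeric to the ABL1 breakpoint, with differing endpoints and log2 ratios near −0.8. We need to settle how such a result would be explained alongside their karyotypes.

The two methods see different scales. Marrow banding rarely resolves losses below roughly 5–10 Mb, so a translocation lacking 0.5–3 Mb can still look balanced. A log2 ratio of −0.8 corresponds to about 1.15 copies, or loss of one copy in roughly 85% of cells. Normal marrow cells and some ratio compression easily explain the shortfall from −1.

The chemistry could conceivably imitate a loss. Ozone during washing and drying degrades Cy5 preferentially, lowering the patient signal, but it acts across the slide or in spatial patches, whereas neighbouring genomic probes are scattered over the array. Uneven washing likewise follows slide position. Neither would select a contiguous stretch ending at ABL1.

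Sequence-dependent bias deserves more attention because 9q34 is GC-rich. Extraction, residual anticoagulant, fragmentation, random priming and repeat blocking can affect marrow and commercial DNA differently, producing waves. On acceptable arrays, these are typically around 0.1–0.2 log2 units and recur in other GC-rich regions. Here they would have to be several times larger and form sharp, patient-specific steps. A variant in the reference DNA also fits poorly, since it would recur with fixed boundaries in patients sharing that reference.

The result would therefore be explained as submicroscopic deletions on the derivative chromosome 9, which retains the sequence centromeric to the breakpoint, including 5′ ABL1 and the ASS1 region. Their position and high clonal fraction suggest that they arose when the translocation formed, and four of 49 is a plausible frequency for this recognised feature of CML. The karyotypes remain correct at their resolution, and BCR::ABL1 on the Philadelphia chromosome is retained. Metaphase FISH with a probe inside the deleted interval would directly confirm the assignment to der(9).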